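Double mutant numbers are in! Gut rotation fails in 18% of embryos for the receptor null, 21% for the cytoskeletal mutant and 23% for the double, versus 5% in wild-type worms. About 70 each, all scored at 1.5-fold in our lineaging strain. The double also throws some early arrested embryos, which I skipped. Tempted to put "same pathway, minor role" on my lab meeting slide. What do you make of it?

I'd leave that off the slide, especially if your lineaging strain labels only nuclei. Nuclei can sit dorsal and ventral in gut rings that never rotated, making an almost fully penetrant defect look minor. Your singles could already be near 100%, leaving no room for enhancement.

First, cross in gut and general membrane reporters and rescore all four genotypes. In transverse views of int2 to int4, call a ring rotated only when both cell boundaries have moved the same way around from the dorsal and ventral midlines. Follow left and right cells from before rotation to catch reversals. Check some later embryos too, since failure at 1.5-fold could be delay.

Even if the numbers hold:

- Independent effects predict about 32% failure in the double. Your 23% has a 95% confidence interval of roughly 15 to 34%, so it fits both shared and independent pathways. Separating them would take several hundred embryos per genotype, so try measuring boundary angles and timing.
- Skipping arrested embryos could hide enhancement or a synthetic interaction. Count them in every genotype, and lineage a few arrested doubles. If they die before rotation should start, they can't count as rotation failures. Gut-specific depletion could bypass that early requirement.
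- Low penetrance can reflect redundancy, so it needn't mean a minor role. Interpretation is also weaker if the cytoskeletal allele isn't null.

I'd write, "Both mutants show rotation defects by nuclear position. Penetrance and interaction await membrane scoring; early arrest not yet quantified." Show counts and confidence intervals.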